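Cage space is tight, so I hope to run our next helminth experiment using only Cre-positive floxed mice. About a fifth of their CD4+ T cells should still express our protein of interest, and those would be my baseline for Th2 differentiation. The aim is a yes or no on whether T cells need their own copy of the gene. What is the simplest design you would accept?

I would require separate, equally infected control mice, ideally with Cre alone. Use your expressing fifth as a baseline only if it responds like their CD4+ cells. In Heligmosomoides polygyrus bakeri infection, mesenteric node cells that retain Bcl11b despite dLck-iCre are impaired much like deleted cells, so your design would answer no where an intrinsic defect exists. That isn't established for other genes, but you cannot assume a normal baseline. Find room for the controls, and compare mutant with control donors in mixed bone marrow chimeras before answering no.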